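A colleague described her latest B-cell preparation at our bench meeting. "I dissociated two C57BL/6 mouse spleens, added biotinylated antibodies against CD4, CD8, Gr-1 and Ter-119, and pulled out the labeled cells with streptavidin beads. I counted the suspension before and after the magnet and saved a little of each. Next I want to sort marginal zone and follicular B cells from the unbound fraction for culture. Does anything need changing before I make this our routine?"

The cocktail is suitable, and she can proceed with the sort.

The thing to ask of any negative selection is whether one of its antibodies binds a wanted cell. Anti-CD4 does so in rat spleen, where most marginal zone B cells carry surface CD4 and nearly half are about as bright as CD4 T cells. There, the beads would be expected to take away much of that subset while leaving follicular B cells behind, and T cells should be removed through CD3 or TCRαβ instead.

Her spleens came from mice, whose marginal zone B cells are CD4-negative. The antibody will remove CD4 T cells as intended, and both of her subsets should stay in the unbound fraction. Replacing it would gain her nothing.

She should stain that fraction as usual, gate live CD19-positive singlets, and collect CD21-high, CD23-low marginal zone cells and CD21-intermediate, CD23-high follicular cells. The saved samples will give her the ordinary purity and yield figures, and the protocol can be adopted as written.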